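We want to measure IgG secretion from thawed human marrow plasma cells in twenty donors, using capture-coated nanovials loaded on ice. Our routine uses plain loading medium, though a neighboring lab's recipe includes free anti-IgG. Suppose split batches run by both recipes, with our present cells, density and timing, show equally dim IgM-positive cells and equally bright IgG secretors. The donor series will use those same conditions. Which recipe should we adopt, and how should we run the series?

Keep your routine. The neighboring lab's extra ingredient addresses a real problem, which arises when cultured human B cells are loaded together into IgG-capture nanovials. Those holding IgM-positive cells pick up IgG signal even in the cold, and free anti-IgG, added first and removed before warming, reduces it. For those cultures I would include it by default.

For thawed plasma cells that benefit isn't established, and the way to decide is to divide a batch containing known non-secretors and load it both ways. A useful blocker makes the non-secretors dimmer while the bright cells stay bright. The split you describe is exactly that check, under the conditions you will use, and neither population moves. Blocking adds nothing to your assay.

Run the series as follows.

1. Thaw and prepare each donor's cells just as for the split batches, since your decision rests on those conditions.
2. Mix cells and coated nanovials on ice in your plain loading medium. Hold to your present cell number, volume and nanovial ratio.
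3. Leave them undisturbed on ice for your usual loading period.
4. Collect the nanovials on a strainer and rinse with wash buffer, so that unloaded cells are gone before the warm step.
5. Recover them into warm medium and rotate at 37 °C for your established capture time, keeping it the same for all twenty donors.
6. Return them to ice and stain for captured IgG and your cell markers, including IgM.
7. Identify the nanovials that hold cells, and judge IgG secretion against the IgM-positive cells from the same donor sample.

Record the split comparison with the protocol so that colleagues can see why your recipe differs from the one next door. A future change of cell source or loading density would be the occasion to repeat it. For these twenty donors, go ahead without the additive.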